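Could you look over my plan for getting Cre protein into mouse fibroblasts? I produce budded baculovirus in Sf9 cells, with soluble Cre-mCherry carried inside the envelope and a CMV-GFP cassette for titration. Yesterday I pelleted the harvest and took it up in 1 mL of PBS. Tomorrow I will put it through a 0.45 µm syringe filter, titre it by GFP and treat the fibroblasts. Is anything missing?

Your Cre is untethered and the stock is already concentrated, so skip tomorrow's filter. It can severely reduce protein delivery, possibly by tearing the envelope, while the GFP titre barely moves. Aliquot this batch aseptically, culture a sample, and remake it if anything grows. Next time, pass the dilute, clarified supernatant through 0.45 µm PVDF before pelleting, then keep everything sterile. Judge any added handling step by mCherry in cells at 4–8 hours, comparing treated and untreated portions at equal, non-saturating transducing units per cell.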